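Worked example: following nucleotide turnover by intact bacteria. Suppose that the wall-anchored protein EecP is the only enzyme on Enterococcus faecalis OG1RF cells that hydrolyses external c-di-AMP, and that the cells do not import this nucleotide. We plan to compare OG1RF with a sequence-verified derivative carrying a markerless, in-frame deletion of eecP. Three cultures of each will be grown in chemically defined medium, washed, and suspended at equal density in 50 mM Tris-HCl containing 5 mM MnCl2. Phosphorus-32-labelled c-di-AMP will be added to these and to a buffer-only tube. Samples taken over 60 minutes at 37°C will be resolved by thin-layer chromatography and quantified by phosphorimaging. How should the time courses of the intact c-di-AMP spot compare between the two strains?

On your assumptions, external c-di-AMP has only one enzymatic route to breakdown, so the question is whether the deletion or handling introduces another.

You might worry about altered expression of neighbouring genes. A markerless, in-frame, sequence-verified deletion leaves no cassette or premature stop, making polarity unlikely. To change the result, a neighbour would also have to supply a new external hydrolase, since removing the only existing one already abolishes the activity. Complementation would be a useful confirmation, but I wouldn't expect it to reveal anything different.

Washing and holding cells in nutrient-free Tris could release cytoplasmic phosphodiesterases, which manganese would then support. That would require appreciable lysis, however, and thick-walled enterococci should stay largely intact for an hour. At most I'd expect a slight late decline in the mutant.

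Manganese can also promote phosphodiester cleavage by itself, but this is very slow near neutral pH at 37°C, and your buffer-only tube measures it along with any radiolytic breakdown. Its main effect should be to support the enzyme, while Tris avoids the precipitation you would get with phosphate buffer.

You should therefore see the intact c-di-AMP spot fade progressively with OG1RF, with label appearing in hydrolysis products. With the eecP deletion, the spot should stay near its starting intensity for the whole 60 minutes, closely following the buffer-only control. How quickly the wild-type spot disappears depends on cell density and enzyme activity, so the information given does not fix a half-life.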